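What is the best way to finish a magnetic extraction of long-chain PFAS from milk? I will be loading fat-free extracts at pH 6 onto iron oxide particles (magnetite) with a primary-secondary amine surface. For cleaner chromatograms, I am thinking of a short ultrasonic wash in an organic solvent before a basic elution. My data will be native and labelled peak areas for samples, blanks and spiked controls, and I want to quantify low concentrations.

Peak areas from this extraction reflect only the liquid you collect, and long-chain PFAS come off these particles in organic solvent without any base. Acetone, acetonitrile and methanol all release them. Your proposed wash would therefore remove signal that you need at low concentrations, while labels added at the outset could keep corrected recoveries looking healthy.

Use that step as the elution. For 20 mg of particles, sonicate for 30 seconds in 2 mL of plain acetone. Take off the liquid, filter it through 0.22 µm nylon, dry it down and reconstitute in 200 µL of methanol. Acetonitrile recovers similar amounts, but is less precise and slower to evaporate.

Whether acetone strips nearly all the PFAS remains unsettled. If you want additional steps, first put spiked milk and a blank through them and save every liquid, starting with the loading supernatant. Add labels only to the collected fractions, and express each amount against the portion of spike loaded.

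Resolve any large unbound or unaccounted share before continuing. Then analyse the acetone, adding any other wash or eluate that proves to hold much.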